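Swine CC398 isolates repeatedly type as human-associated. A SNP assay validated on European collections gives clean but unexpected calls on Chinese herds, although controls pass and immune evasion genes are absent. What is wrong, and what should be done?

The assay is probably reading the SNPs correctly, but "human" only excludes the classic livestock clade of Europe and North America. China has a separate animal-adapted CC398 clade, including pig MRSA, that types as human. Passing controls cannot reveal this.

There are three explanations worth considering, in order of likelihood.

1. The isolates belong to that regional clade. They would cluster with Chinese animal isolates, outside the classic livestock clade. The fix is to assign them by clade membership and add local markers. How common the clade is remains uncertain, and classic livestock CC398 also occurs in China.

2. A human-associated strain has entered the herds and lost the prophage carrying scn, chp and sak. The isolates would then nest among human isolates, and the ancestry call would be right. Sampling workers and tracing pig movements would help establish the route.

3. Variation under a primer or probe is causing miscalls. The sequenced base would disagree with the assay call, and the affected oligonucleotide would need redesigning.

To distinguish these, sequence about ten discordant isolates from different farms, plus a few that type as expected, at roughly 50-fold coverage. Confirm CC398 by MLST first, because ST9 is common in Chinese pigs and the markers are meaningless outside CC398. Then inspect the target sites and build a core SNP tree, with recombination masked, including public Chinese and European genomes from both hosts. Include methicillin-susceptible isolates, which make up most of the regional clade. Check resistance genes, SCCmec and whether hlb is intact in the same data. Finding tet(L), erm(B) and aac(6')-aph(2'') supports the regional clade, whereas tet(M) is typical of the classic one, so its absence does not exclude livestock association. No single gene proves ancestry.

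If genome sequencing is unavailable, Sanger sequence the targets using flanking primers and add spa typing and PCR for tet(L) and tet(M). This will expose miscalls, although it will not reliably separate the first two explanations.

Until then, report the isolates as "CC398, immune evasion cluster negative, host association unresolved", and avoid inferring human-to-pig transmission. Validate any revised assay on an independent local panel from both pigs and people.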